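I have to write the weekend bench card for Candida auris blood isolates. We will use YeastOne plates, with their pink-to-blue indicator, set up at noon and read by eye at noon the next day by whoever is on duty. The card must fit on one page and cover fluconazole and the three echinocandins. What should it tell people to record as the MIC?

Weekend testing makes everyone fear late readings, but noon to noon on a staffed bench gives the required 24 hours.

The harder matter is that the easiest thing to see isn't quite the thing we report. An indicator of this sort shows that cells are metabolising. They may do that while hardly increasing in number, so a strong signal can conceal substantial inhibition.

If my card just says to find the first purple or blue well, a colleague may meet a caspofungin row with neither, and enter more than 8 mg/L. Yet wild-type C. auris can make that entire row pink while its growth is suppressed. The ward would hear of resistance that isn't there. Nor can I tell staff to dismiss those rows, since FKS1 mutants produce them as well.

It's tempting to have everything read by growth, but for the other three drugs that produces more falsely susceptible results. I couldn't have deduced that from the dye; it is particular to this assay.

The card will therefore say to use the first purple or blue well, ignoring pink caspofungin wells above it, with one exception. If all the caspofungin wells are pink, look underneath with the magnifying mirror and record the lowest concentration with about 50% less growth than the drug-free well, noting the method. I'll validate that off-label step before issuing the card. Its last line will say never to call resistance from caspofungin alone, and to request FKS1 sequencing whenever colour-read micafungin or anidulafungin exceeds 0.25 mg/L.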